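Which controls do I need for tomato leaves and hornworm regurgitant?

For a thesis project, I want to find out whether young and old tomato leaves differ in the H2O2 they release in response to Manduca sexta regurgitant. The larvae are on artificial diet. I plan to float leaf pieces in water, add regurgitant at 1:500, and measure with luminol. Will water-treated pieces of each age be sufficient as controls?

Add a control with no leaf in it. An extract can alter the detection chemistry as well as stimulate the plant. Crude secretions of rice-fed Mythimna loreyi do this, cutting luminol light even at 1:500, which makes a flat trace from rice strips inconclusive. Water-treated tissue never meets the extract and so cannot reveal the effect.

That finding may or may not carry over to hornworms on artificial diet. To find out, prepare 2 µM H2O2 in plain water and in water containing your regurgitant at 1:500. Read both with luminol five minutes later. If they match, keep your plan. If the regurgitant gives less light, it interferes, and you shouldn't call either leaf age unresponsive from a flat curve.

In that case, the rice procedure is worth trying. Dialyze with a 3.5 kDa cut-off, put the retained large-molecule fraction through the same check at 1:100, and use that dilution on pieces rested in sterile water. Read them and the water controls beforehand and at one, three and five hours. Do the leaf-free comparison first, and choose your preparation from its result.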